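The hair follicles of a healthy OX40-Cre mouse carry gene deletions intended for its T cells. So does its epidermis. When such a mouse develops skin disease, it is easy to accuse the T cells, although altered skin cells may be responsible. Whenever a tool named for one population also reaches another, effects on the second get attributed to the first.

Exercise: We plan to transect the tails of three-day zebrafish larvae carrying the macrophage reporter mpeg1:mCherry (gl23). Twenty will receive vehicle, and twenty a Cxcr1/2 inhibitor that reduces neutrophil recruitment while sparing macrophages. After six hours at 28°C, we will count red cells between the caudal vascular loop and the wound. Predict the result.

Solution: The readout trusts a single transgene to pick out a single lineage, so it will respond to changes in any other cells that express it. The red reporter matches the Cre line, macrophages match the T cells, and neutrophils match the overlooked skin. Expect the red count to fall, falsely suggesting that the inhibitor acts on macrophages. Separating the contributions in mice takes cell transfers, but our transgene merely labels cells, so another colour will do.

The fact you need is that gl23 also marks some neutrophils. Alongside mpx:GFP (i114), about a seventh of labelled cells at these wounds show both colours. This is a property of the particular lines, since the colour-swapped pair gives about a fiftieth.

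Cross in mpx:GFP, collect two-channel stacks and classify cells slice by slice. Count those evenly filled with red and green as neutrophils, and keep red cells with only green inclusions among the macrophages. The corrected macrophage count should be similar in both groups.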